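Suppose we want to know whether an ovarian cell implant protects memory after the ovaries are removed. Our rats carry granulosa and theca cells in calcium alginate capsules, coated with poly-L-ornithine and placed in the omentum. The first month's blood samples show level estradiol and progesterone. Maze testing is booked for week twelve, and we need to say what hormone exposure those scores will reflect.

You will only know by measuring estradiol weekly through day 90. It can start slipping around day 40-60 while progesterone holds, gonadotropins stay suppressed, and capsules remain intact, with living cells and little fibrosis. Labs disagree for unknown reasons: coated omental capsules can fade, yet uncoated subcutaneous beads can last twelve weeks. If estradiol alone drops, suspect the gel, possibly calcification, before luteinization, because gelling with strontium can prevent both visible deposits and the drop. That evidence is thin, so check with matched calcium and strontium groups.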